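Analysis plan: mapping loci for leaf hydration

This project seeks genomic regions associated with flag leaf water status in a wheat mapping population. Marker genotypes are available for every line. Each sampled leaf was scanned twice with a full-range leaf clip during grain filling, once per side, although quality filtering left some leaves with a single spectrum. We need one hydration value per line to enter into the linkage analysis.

A wheat flag leaf is brighter underneath in the near-infrared and darker there near 1600 nm. Indices contrasting these regions therefore rate the underside wetter, contrary to the strong water bands and probably for structural or compositional reasons. Averaging whichever scans survived could distort the mapped trait.

Using complete pairs, we will test every candidate index for face and face-by-line effects. Our primary phenotype will be equivalent water thickness, retrieved by inverting the PROSPECT leaf model. Its apparent insensitivity to face has narrow support, so it must pass the same test before mapping begins.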